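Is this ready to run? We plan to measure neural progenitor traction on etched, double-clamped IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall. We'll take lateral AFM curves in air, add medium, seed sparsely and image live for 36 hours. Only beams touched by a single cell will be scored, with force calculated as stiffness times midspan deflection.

The usual concern is several cells sharing a beam, and your scoring rule handles that. I'm more interested in the change of surroundings between calibration and use. A fine strip fixed at both ends can owe much of its resistance to built-in tension, so anything that eases the tension leaves you with a different spring.

For you, that moment comes when the medium goes in. Immersion alone softens these beams about sixfold, possibly by relaxing tension left by shrinkage. A cell pulling with 5 nN would be reported at about 30 nN.

Move the AFM step into liquid before you start. Use a calibrated tipless cantilever within threefold of 0.002 N/m, and record slow curves on rigid substrate and at midspan, checking linearity over the deflections you expect. Repeat in warm medium across your 36 hours, though warmth and time should change little. Don't substitute a calculation or adjust your result towards one, since models without prestress come out three to eight times below even the wet stiffness. Multiply your deflections by the value measured in liquid.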